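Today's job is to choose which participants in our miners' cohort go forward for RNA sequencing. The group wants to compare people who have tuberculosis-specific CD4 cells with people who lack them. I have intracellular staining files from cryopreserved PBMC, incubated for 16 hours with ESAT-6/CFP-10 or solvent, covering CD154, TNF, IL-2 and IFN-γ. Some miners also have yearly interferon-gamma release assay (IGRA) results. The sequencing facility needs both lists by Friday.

The whole comparison rests on these labels. If I accept anyone with CD154 left after subtraction, I could fill the positive group with unsensitised people and dilute any real expression difference. Overnight CD154 can have high background, and subtracting it removes neither its noise nor non-specific activation caused by stimulation. The choice of readout therefore matters most.

1. I will look at each marker's raw frequency in the solvent wells, to see how much background we have.
2. I will count a CD4 cell as positive if it makes at least one of the three cytokines. CD154 is informative alongside a cytokine, but cells bearing it alone will be tallied separately.
3. I will give positive and total counts from each pair of wells to MIMOSA, a Bayesian mixture model. Failing that, I can use one-sided Fisher's exact tests with Benjamini–Hochberg correction.
4. I will call a responder only when the false discovery rate is no more than 0.01 and the stimulated frequency is at least threefold background. Going from 0.02% to 0.10% meets the fold requirement, whereas going from 0.20% to 0.28% does not, although the differences match.
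5. I will attach memory or activation phenotypes only to responders, since those proportions have no background correction.
6. I will confirm that the calls separate IGRA-positive from IGRA-negative miners processed identically, ideally including samples from either side of a conversion. Solvent wells cannot do that job. I will test CD154 the same way, because the evidence against it is limited and other laboratories report mixed results.

My covering note needs two cautions. This strict rule misses weak responses, perhaps a quarter to a third of recent converters, so I will flag IGRA-positive non-responders before anyone uses them as negatives. Also, CD154-only signals remain unresolved, since heavily exposed people may have real responses without IFN-γ.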